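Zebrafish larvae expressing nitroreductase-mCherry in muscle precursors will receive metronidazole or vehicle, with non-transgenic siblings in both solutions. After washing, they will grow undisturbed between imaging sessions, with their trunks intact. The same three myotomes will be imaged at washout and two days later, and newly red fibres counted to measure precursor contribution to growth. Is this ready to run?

General stunting by the drug would show in the non-transgenic siblings, so that concern is covered. The design does infer ancestry from a label whose carriers are being killed, and freed label can mark bystanders. When ablation is followed by wounding, existing fibres can turn transiently red without fusion, probably by absorbing released mCherry, and must be excluded from lineage counts.

That artefact requires injured fibres as well as dying precursors. These trunks stay intact, so the ordinary count is appropriate.

1. Treat and wash all groups together.
2. Record the three myotomes at washout.
3. Reimage them after two days with identical settings.
4. Count newly red fibres, and compare treated larvae with vehicle controls.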